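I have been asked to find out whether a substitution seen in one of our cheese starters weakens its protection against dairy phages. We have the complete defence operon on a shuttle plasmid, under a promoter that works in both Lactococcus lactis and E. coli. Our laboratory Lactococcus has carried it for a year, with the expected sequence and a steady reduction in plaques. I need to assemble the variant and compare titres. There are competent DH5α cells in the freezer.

My first decision is which cells receive the assembly. DH5α is convenient, but I have no evidence that it tolerates this operon when expressed. If the system harms it, the colonies that grow will favour broken copies, and I could blame the substitution for damage elsewhere. Evidence for this problem comes from one BREX system and the mechanism is untested, so I will check by assembling wild type in parallel.

Our Lactococcus already maintains the active system, which is worth more than a high colony count. I will make and verify the substitution in a plasmid carrying only that gene. Then I will amplify the gene, amplify the remaining operon plasmid as two overlapping pieces, gel-purify and assemble. The desalted reaction goes straight into Lactococcus by electroporation.

Several clones will get whole-plasmid sequencing, and verified stocks will stay in that host. I will titre phage on variant, wild type, gene deletion and empty vector, using three independent cultures each. Protection is the empty-vector titre divided by the test titre.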